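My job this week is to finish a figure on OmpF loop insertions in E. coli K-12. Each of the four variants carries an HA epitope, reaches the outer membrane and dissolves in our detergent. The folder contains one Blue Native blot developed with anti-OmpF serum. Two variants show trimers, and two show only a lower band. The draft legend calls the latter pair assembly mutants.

That legend goes beyond the evidence. The serum could see the smaller species yet miss trimers whose epitopes are altered or buried. I will probe duplicate native blots of one extract with serum and anti-HA, titrating both and including untagged, null and functional tagged controls. Because HA can also escape detection, I need bilayer recordings and a cellular uptake assay too. A specific trimer band with either antibody means some assembly. I will claim impaired assembly or stability only if both show just smaller forms and function changes accordingly.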